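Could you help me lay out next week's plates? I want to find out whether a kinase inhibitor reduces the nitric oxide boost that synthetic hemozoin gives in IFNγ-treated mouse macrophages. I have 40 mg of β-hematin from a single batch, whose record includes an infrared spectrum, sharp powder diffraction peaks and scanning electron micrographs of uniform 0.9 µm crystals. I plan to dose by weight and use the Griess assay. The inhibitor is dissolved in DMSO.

Dosing by weight is fine here. It becomes misleading when a loosely controlled synthesis yields clumped nanocrystals, which stimulate mouse macrophages more per microgram than parasite-sized crystals do. Your micrographs already show uniform crystals of the right size, so go ahead with the powder you have.

1. Plate cells with 0, 5, 25 and 50 µg/ml crystals, each with and without 100 U/ml IFNγ. Mix the stock before each addition, since it settles.
2. Run every condition with inhibitor and with matched DMSO.
3. Read nitrite at 24 hours in cleared supernatants, against standards prepared in medium. Crystals without IFNγ should leave it at baseline.
4. Check viability in parallel, so that cell death is not mistaken for inhibition.
5. Within each treatment arm, divide nitrite for crystals plus IFNγ by nitrite for IFNγ alone.

Repeat on separate days and compare the ratios between arms. Report the raw concentrations too, because the inhibitor may alter the IFNγ response itself. A consistently lower ratio in healthy cells supports inhibition of the boost from synthetic hemozoin.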